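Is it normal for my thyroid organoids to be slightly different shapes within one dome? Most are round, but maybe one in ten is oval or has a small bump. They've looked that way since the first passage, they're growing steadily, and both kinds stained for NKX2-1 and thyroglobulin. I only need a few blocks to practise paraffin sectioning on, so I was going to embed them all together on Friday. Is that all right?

Yes, that's normal, and embedding them together on Friday is fine. A few oval or budded organoids are expected, and yours are growing steadily with the right markers.

1. Release them in cold recovery solution, using cut tips coated with BSA so they don't stick.
2. Fix in 4% paraformaldehyde for 30 to 60 minutes at room temperature, then wash in PBS.
3. Let them settle and set them in a small drop of warm 2% agarose or HistoGel, keeping them close together so each section catches several.
4. Process to paraffin and cut at 4 to 5 µm. The plugs can wait in 70% ethanol over the weekend.

A touch of eosin during dehydration makes them much easier to find in the wax.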